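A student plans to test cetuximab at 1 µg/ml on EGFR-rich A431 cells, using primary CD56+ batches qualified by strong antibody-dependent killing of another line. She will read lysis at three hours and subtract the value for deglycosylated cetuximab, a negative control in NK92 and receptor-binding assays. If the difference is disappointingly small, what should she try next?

Poor effectors are the usual suspect, but these batches are qualified for this kind of killing. Notice instead that her reference is assumed to be fully off in a new setting. Things switched off often leak, and a responsive system enlarges the consequences. In baker's yeast, a supposedly repressed promoter borrowed from Candida stays partly active, probably explaining why a self-removing resistance cassette supports poor growth in selective broth.

If her control leaks, abundant antigen and sensitive effectors could raise its lysis, making cetuximab's Fc seem unimportant. This needs testing for cetuximab, but deglycosylated trastuzumab, though negative in binding and NK92 assays, activates primary cells. Its curve shifts about 200-fold rightward and attains roughly 40% of parental lysis at 1 µg/ml.

She should therefore titrate both cetuximab forms in each donor, tenfold from 0.0001 to 1,000 ng/ml, subtracting only lysis by effectors without antibody. A merely weakened control should rise above that baseline at high doses, and wherever it does, it cannot serve as her blank.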